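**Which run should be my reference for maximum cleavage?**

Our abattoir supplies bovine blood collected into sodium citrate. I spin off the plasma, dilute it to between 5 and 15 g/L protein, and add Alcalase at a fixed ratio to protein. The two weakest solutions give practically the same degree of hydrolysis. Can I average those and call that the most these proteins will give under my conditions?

Dialyse the plasma before choosing a reference. Its small solutes can cost you about a third of the measured hydrolysis even on that plateau, possibly because dilution never reduces their amount per unit of enzyme.

Use a 14 kDa membrane in the cold, replacing the distilled water until its conductivity holds near 1 µS/cm. Assay protein again and base your dilutions and doses on that value. The effect may differ between plasma sources, so digest dialysed and untreated portions at both ends of your range, comparing level as well as slope.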